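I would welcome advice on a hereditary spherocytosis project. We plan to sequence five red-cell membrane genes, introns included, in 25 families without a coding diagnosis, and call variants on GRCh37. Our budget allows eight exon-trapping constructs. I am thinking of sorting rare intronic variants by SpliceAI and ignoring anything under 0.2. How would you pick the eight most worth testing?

Reserve some constructs for variants chosen because they hit mapped branchpoints. Only about one in ten known pathogenic human branchpoint variants clears SpliceAI 0.5 or CADD 20. Your gentler threshold is still unsafe as the only route in, because a variant that wrecks splicing can score zero.

Put all calls that pass quality control through BPHunter, with no SpliceAI requirement. Select substitutions and deletions covering positions −2 to 0, where 0 is a branchpoint 3–100 nucleotides upstream of an acceptor.

From those scoring at least 3 out of 10, choose complete motif deletions and changes at 0 or −2 first. Break ties in favor of lone branchpoints, or the first or second of up to three, that fit the consensus, appear in multiple sources and seldom vary in the population. Do not reject one for poor conservation alone.

Assign constructs to the strongest of these, fill the remaining places from your SpliceAI ranking, and test all eight against their reference alleles for exon skipping and intron retention.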